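Dear student,

Anyone expressing proteins would assume that a plasmid designed for T7 polymerase does nothing in bacteria without that enzyme. In fact a high-copy one can give adjustable expression above natural levels, possibly because the bacterium's own machinery transcribes it.

Similarly, cutting the supply of a surface sugar ought to stop an antibacterial protein that binds it from draining E. coli of potassium. The drain barely slows, perhaps because enough sugar persists. Both supposed blanks can behave remarkably like positives.

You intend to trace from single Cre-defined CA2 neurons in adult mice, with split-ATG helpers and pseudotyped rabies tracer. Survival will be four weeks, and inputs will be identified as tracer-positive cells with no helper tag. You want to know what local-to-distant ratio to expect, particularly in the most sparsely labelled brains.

You also have an untested blank, and the weaker a real signal is, the more any leftover activity matters. Cre-negative cells carry your idle plasmid, and probably, like those bacteria, display just enough receptor. Tracer enters without detectable tag, even with your helpers and pseudotyping. These impostors occur only near the injection, so the ratio will run high. In your sparsest brains they could account for every local cell.

Please prepare several no-Cre mice alongside, with the same batches, doses, coordinates and sampling, and give them the full four weeks. Once you have confirmed that their distant regions are empty, calculate (mean local count − mean control count)/mean distant count. Then substitute the largest control count for each brain, and report raw, control and corrected values, claiming only the local input that remains.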